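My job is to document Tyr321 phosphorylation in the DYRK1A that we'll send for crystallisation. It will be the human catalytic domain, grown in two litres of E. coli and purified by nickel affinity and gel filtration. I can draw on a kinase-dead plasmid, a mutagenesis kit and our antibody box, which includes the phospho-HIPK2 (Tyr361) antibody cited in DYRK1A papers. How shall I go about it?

The quickest figure would put active protein beside dead protein. But I'd be making a statement about a single residue from a comparison that changes many. A dead enzyme can't phosphorylate itself anywhere, so an antibody with loose preferences would give me just as tidy a picture as a strict one.

If I used the HIPK2 antibody that way, I'd label the whole band "pTyr321" and might overstate what is on the loop. The matching epitope and the citations are tempting, but neither tests for binding elsewhere. In fact, this antibody also detects Y321F made in bacteria, probably through other autophosphorylated tyrosines. Tyr321 autophosphorylation is well established, but that blot wouldn't demonstrate it in our batch.

So I'll make Y321F and grow it alongside wild type and kinase-dead. I'll try our other candidate antibodies on all three, with general phosphotyrosine and total-protein blots. I need one that sees wild type and misses Y321F, with evidence that Y321F still autophosphorylates elsewhere. Otherwise the mutant could be just another dead control.

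Since the crystallographers need the residue itself, I'll reserve an aliquot for tandem mass spectrometry in case nothing passes. Until then, any two-lane blot gets the antibody's name and the caption "tyrosine autophosphorylation, residue not identified".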